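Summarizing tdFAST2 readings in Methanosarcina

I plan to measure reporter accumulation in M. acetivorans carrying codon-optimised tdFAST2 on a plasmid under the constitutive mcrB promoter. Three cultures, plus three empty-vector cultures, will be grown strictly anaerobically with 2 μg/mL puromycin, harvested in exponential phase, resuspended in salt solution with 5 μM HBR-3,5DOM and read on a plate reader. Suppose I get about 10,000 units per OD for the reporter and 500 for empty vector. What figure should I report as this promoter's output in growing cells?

The empty-vector cultures share the plasmid backbone, puromycin and fluorogen, so their 500 units per OD is the appropriate background, about 5% of the reporter reading. Could constant tag production make the cells too unhealthy to be representative? That would require toxicity or a substantial drain on protein synthesis. However, tdFAST2 is a small, soluble protein with no enzymatic activity, it meets its fluorogen only after harvest, and you are sampling exponentially growing cells, so a meaningful distortion is unlikely. Subtract the background and report about 9,500 arbitrary fluorescence units per OD, with the standard deviation across your three cultures, as the steady-state reporter level driven by the mcrB promoter.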